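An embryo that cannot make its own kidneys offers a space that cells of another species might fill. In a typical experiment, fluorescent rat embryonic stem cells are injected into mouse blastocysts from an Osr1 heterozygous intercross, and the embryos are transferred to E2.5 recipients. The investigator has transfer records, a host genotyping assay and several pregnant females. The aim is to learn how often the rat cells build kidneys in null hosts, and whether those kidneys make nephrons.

Collect at E13.5, eleven days after transfer. Rat cells colonise mouse kidneys poorly, so rescue needs roughly 30–40% rat cells in the tail. Such embryos appear not to survive beyond E14.5, probably because of heart defects. Waiting for birth can therefore remove every success, and E14.5 itself leaves no margin.

1. Record viability, host genotype and kidney number for every embryo. Non-null chimeras occasionally lack kidneys, so anatomy cannot replace genotyping.
2. Dissociate each tail and measure the percentage of fluorescent cells by flow cytometry.
3. Plot kidney number against that percentage for each genotype. Among nulls, the lowest value with kidneys and the highest without them bracket your threshold.
4. Divide nulls with kidneys by live null chimeras, separately above and below the threshold. If none reaches about 30–40%, missing kidneys are inconclusive.
5. Culture some kidneys on filters in DMEM with 10% serum for five to seven days, then stain for WT1, PAX2 and LTL.

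Both the threshold and the survival limit rest on thin evidence, so check them against your own records. Staining shows differentiation but does not prove renal function.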